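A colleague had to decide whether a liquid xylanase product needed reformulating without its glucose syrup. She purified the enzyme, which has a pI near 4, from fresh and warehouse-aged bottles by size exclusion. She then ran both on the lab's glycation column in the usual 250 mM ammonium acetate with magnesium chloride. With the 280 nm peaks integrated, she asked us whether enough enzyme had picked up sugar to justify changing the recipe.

Most people would decide straight from those bound percentages. However, that much salt can make unglycated acidic protein stick to boronate, prompting a needless reformulation. She should rerun in 100 mM ammonium acetate, pH 8.6, without magnesium, then lower the salt as far as repeatability allows to minimize binding of fresh enzyme. Complete elution should need about 400 mM sorbitol. She can then compare bound area over total area for both bottles. These settings rest on one enzyme, so before deciding she should check by intact mass spectrometry that the column separates glycated from unglycated protein.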